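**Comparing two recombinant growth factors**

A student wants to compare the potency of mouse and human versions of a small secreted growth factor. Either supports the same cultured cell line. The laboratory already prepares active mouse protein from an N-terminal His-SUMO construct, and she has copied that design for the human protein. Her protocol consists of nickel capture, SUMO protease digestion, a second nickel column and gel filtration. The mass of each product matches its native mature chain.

The standard comparison is appropriate. Success with one tagged ortholog is a poor guarantee for another when the tag remains on the mature protein, where it may disturb packing or surface charge. Here the protease removes it completely, as the masses confirm, and the cells receive untagged proteins.

Measure both concentrations, prepare matching serial dilutions, and assay proliferation in replicate wells with a buffer control and a reference standard. Fit a four-parameter logistic curve to each series, and compare half-maximal concentrations across independent preparations. No alternative tag designs are required.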